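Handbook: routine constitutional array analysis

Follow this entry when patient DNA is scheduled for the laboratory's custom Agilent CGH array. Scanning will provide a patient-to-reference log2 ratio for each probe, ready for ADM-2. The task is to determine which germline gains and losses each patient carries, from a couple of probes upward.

1. Choose threshold 6. Raising it to 8 costs about half the real calls, chiefly short ones. This approximate share includes unvalidated database matches and may depend on sample and locus quality.
2. Screen calls for strongly displaced probes. Length boosts the score, so even 8 can admit long, shallow artifacts.
3. Look through each complete profile, including rejected calls, because the software overlooks some real variants.
4. Confirm every reportable finding independently, since false calls can survive both screening and review. Release only confirmed variants.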